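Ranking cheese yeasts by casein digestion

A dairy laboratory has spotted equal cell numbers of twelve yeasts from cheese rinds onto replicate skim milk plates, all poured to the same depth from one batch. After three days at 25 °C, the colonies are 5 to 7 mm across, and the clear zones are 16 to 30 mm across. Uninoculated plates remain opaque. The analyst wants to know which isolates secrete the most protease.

The natural first move is to measure the plates now and rank the halos, and here that is correct.

Immediate scoring misleads when a fast spreader, such as Aspergillus oryzae, covers the agar as quickly as it clears it. Such plates benefit from a week at 4 °C after growth, which stops the colony while its enzymes continue working. These yeasts, however, are no more than 7 mm across, and even the smallest clear zone extends several millimetres past the colony on every side. The digestion front is in plain view, so refrigeration would be a needless delay.

Measure the colony diameter C and the outer clearing diameter H on every plate in one session. Report both, together with the halo width, (H − C)/2. A 6 mm colony in a 24 mm zone, for example, has a 9 mm halo. Average the replicates, and treat gaps smaller than their scatter as ties. Because clearing also depends on how well each enzyme diffuses, confirm the leaders by assaying supernatants at the pH and temperature of ripening.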